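A neuroscientist tagging pain-activated neurons would naturally assume that a saline injection does nothing. But handling and the needle excite the same brain region, so tagging too soon inflates the control count and blurs the contrast.

Likewise, in light-driven disinfection, bare plastic looks like the perfect blank for coated plastic. Yet it can remove bacteria, probably by adhesion, that the coating would not, so subtracting it understates killing. Both controls produce some of the outcome being measured.

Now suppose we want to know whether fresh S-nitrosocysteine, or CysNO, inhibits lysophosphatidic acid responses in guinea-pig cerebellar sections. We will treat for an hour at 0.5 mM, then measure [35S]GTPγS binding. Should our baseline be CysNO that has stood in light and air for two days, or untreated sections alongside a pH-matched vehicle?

The old solution is our needle and our bare plastic. In rat sections it nearly wipes out receptor responses, probably through decay products, while fresh donor acts selectively, even enhancing muscarinic responses. If guinea-pig tissue agrees, real inhibition would vanish or resemble stimulation. The needle's effect fades with waiting, but we have no such assurance here.

Take the second baseline. Aged donor is a separate treatment until shown inactive, so compare it with untreated tissue at several receptors, including adenosine A1. For specificity, ask whether another fresh S-nitrosothiol reproduces the inhibition, and whether 1 mM reduced glutathione during labelling reverses it.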